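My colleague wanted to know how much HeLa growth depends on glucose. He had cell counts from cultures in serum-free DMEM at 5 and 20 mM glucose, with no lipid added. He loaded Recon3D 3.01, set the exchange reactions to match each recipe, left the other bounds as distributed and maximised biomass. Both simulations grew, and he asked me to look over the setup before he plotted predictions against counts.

The bounds he left untouched include a triglyceride sink that can run as a source. His simulated cells are therefore receiving carbon and energy absent from the dishes. Closing it is necessary but will give zero growth at both glucose levels, because the model has no route from real fatty acids to the Rtotal, Rtotal2 and Rtotal3 groups in biomass phospholipids.

I recommended closing all sinks and demands, retaining medium and oxygen uptake and default secretion, and building that route in the cytosol. He should add stearoyl-CoA + palmitoyl-CoA + oleoyl-CoA + octadecadienoyl-CoA ↔ 4 Rtotal-CoA, with reversible one-to-one conversions from Rtotal-CoA to Rtotal2-CoA and to Rtotal3-CoA. The equal weighting should be reported as an assumption.

Before plotting, he should show with temporary demands that all four donors are producible, watching the octadecadienoyl isomer because humans cannot make linoleate. He should also confirm phospholipid synthesis and growth, and rule out ATP or carbon production with all uptake closed. Both conditions then need rerunning. Passing these checks establishes feasibility, while the lipid fluxes remain untested.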